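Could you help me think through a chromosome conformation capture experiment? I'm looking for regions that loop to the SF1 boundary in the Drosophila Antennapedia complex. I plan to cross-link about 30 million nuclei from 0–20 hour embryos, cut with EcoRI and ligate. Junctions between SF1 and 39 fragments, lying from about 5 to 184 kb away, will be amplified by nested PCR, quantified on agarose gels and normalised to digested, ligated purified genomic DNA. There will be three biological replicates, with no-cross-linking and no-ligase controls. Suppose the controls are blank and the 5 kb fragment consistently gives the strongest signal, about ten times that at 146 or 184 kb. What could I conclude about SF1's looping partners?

Let's sketch signal against distance and ask what we'd get without any specific loops. Formaldehyde traps chance encounters as well as stable contacts, and sites close together on a chromosome collide most often. Could that produce a tenfold difference? Easily: going from 5 kb to 146 or 184 kb increases separation about thirtyfold or more, and contact frequency falls steeply over that range. Even a fragment at 50 kb should give some signal.

Our controls don't subtract this background. Chance contacts also need cross-linking and ligase, so both controls would still be blank. Purified, religated DNA corrects for primer efficiency, but has lost the chromosomal tethering.

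Nested PCR also does more than add sensitivity, since it can saturate and compress differences. That could hide a twofold peak, although it wouldn't explain away the downward trend.

So we can't identify any looping partner from these numbers. The 5 kb signal is what proximity predicts, and the weak distant signals could still be enriched for their distance. We should plot all 39 fragments, confirm proportional amplification with template dilutions, and look for reproducible peaks above the decay curve and their flanking fragments. Those are our candidates, to confirm with reciprocal anchors.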